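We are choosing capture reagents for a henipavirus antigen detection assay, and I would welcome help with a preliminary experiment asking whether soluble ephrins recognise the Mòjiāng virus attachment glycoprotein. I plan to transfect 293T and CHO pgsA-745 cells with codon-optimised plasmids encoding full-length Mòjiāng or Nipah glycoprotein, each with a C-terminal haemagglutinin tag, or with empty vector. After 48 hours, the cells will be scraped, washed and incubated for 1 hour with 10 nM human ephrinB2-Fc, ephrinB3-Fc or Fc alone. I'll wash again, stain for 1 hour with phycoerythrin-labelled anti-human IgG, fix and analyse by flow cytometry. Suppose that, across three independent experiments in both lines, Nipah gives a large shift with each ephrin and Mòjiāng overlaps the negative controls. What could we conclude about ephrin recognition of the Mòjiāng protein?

The Nipah signal establishes that both ephrins are active and that the staining works. It does not establish that the two glycoproteins reach the surface equally, because folding and trafficking are specific to each protein and do not cancel in the comparison.

Poor Mòjiāng display is therefore the main alternative, but it would have to be severe. If a large Nipah shift means roughly 30 to 100 times background, tenfold less surface protein with similar affinity would still be plainly visible. Complete overlap would require display at around a few percent of the Nipah level or less, in both hosts. That is possible, but not the likeliest outcome for a full-length, codon-optimised construct. It is also easy to check, because these are type II membrane proteins whose C-terminal tag faces outward.

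That position raises the possibility that the tag obstructs binding. However, it is only nine residues long, and Nipah tolerates it in the same position, so complete blockade of both ephrins is unlikely. The Mòjiāng receptor-binding head is also highly divergent and conserves the ephrin-contacting surface poorly, making true nonrecognition the simpler explanation.

Finally, 10 nM ligand followed by washes and an hour of staining favours tight, slowly dissociating complexes. A micromolar interaction could be missed despite the bivalent Fc format, but such binding would be of little use in a washed capture assay.

The reasonable reading is that Mòjiāng glycoprotein lacks Nipah-like, high-affinity recognition of human ephrinB2 and ephrinB3, although very weak binding is not excluded. A parallel anti-haemagglutinin stain of intact cells should be included to confirm surface display before the negative is reported as definitive. Neither ephrin should be relied on to capture Mòjiāng antigen, for which a specific antibody is the better choice.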